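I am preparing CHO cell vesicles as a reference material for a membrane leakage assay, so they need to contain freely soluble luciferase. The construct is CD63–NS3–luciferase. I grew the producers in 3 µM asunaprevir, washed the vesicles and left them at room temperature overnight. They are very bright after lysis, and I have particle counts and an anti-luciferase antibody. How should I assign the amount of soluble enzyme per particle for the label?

Converting brightness straight into soluble enzyme would probably overstate it badly, because anchored luciferase can also emit light. Cargo packaged under asunaprevir stays almost wholly attached, and further days at room temperature or 37°C should not be expected to free it.

Make a new lot with no inhibitor. NS3 seems to cut slowly enough for some fusion to be packaged before it separates. Collect the serum-free medium at 48 hours, isolate cold by differential spins, iodixanol flotation and a PBS wash, and freeze at −80°C without any maturation.

Blot equal particle numbers of the new lot, your existing lot and an unanchored luciferase control. Free enzyme runs at its own mass plus tags, with the fusion roughly 60 kDa above it. The released share is free/(free + fusion). For the label, calibrate the free band against purified luciferase and divide by particle count, after verifying that proteinase K removes that band only with detergent.

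This behavior is documented only for Cre in 293 cells, so let the comparison between lots confirm it in CHO.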